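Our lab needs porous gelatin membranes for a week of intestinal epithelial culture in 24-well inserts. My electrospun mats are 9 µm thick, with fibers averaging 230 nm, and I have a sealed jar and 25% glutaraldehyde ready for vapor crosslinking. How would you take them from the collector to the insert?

Respin your gelatin onto roughly 175 µm of polyvinylpyrrolidone (PVP) fibers, because the jar's humidity can merge bare gelatin fibers even when framed. Give the whole stack 90 minutes in the jar, inside a fume hood. Expect the PVP to become a film. It seems to absorb the water without engulfing the gelatin, which stays fibrous. Clamp the stack dry with gelatin facing the cells, soak away the PVP, then quench with glycine and wash. How much protection you gain is uncertain, so compare fiber diameters against gelatin treated alone.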